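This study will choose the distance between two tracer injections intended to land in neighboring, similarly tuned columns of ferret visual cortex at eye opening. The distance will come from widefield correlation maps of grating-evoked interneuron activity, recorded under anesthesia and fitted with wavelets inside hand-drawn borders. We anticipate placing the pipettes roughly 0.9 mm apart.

The anticipated 0.9 mm is also what a wavelet fit returns from a uniform map with no columns, so it cannot by itself guide a pipette. We will fill every animal's border with a constant correlation, repeat the fit unchanged, and compare real and uniform wavelengths in a paired test across animals. We will also inspect broadly filtered maps for repeating patches. The fitted distance will set the injections only if patches are visible and the wavelengths depart from this null. Otherwise, although columns may be present, we will record spacing as unestablished and target the injections another way.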